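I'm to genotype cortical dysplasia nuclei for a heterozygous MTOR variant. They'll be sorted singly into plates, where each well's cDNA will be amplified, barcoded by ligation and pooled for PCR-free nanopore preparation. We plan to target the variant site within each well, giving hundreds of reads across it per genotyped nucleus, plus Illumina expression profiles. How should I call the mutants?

I'll be seeking exceptions among many ordinary nuclei, where background can masquerade as discovery. Crystallographic screens suffer that when wandering protein loops register as bound compounds. In pooled 10x cDNA, chimeras and tag errors may create false molecules, so carrier types must rest on molecular identifiers also seen in Illumina reads.

That route needs templates from different nuclei amplified together, or a few mistagged reads promoted to a molecule with its own vote. Here, amplification finishes before the nuclei's products ever meet. An occasional misassigned read will sit among hundreds from the correct well.

I'll therefore demultiplex by barcode and make ordinary quality-weighted allele calls without requiring Illumina matches, leaving wells with few reads across the site uncalled. Wells showing just the normal allele get labelled reference-only, since a mutant transcript can go uncaptured.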